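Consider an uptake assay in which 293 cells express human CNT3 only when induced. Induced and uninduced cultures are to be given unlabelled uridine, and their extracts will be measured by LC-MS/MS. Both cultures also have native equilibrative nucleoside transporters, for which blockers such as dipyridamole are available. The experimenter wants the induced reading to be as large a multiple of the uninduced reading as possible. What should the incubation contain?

Use 50 nM nitrobenzylthioinosine (NBMPR), added with 10 µM uridine, for 10 minutes at 37 °C. Treat both cultures this way, extract them identically, and divide the induced reading by the uninduced one. The reasoning takes five steps.

1. Let B be the uninduced reading, which includes the cells' own uridine as well as any taken up. Let D be the extra signal in induced cells. The ratio is (B + D)/B, or 1 + D/B.
2. A wide ratio thus requires B to be small relative to D. The induced reading alone, B + D, cannot show whether this is so.
3. Blocking ENT1 and ENT2 with dipyridamole might be expected to shrink B. In this system, 5 µM dipyridamole nearly quadruples B and roughly doubles B + D. The ratio is multiplied by about 2/4, so half of it is lost.
4. D itself still grows, and is somewhat larger with dipyridamole than with NBMPR. That difference underlies clearance calculations, but it does not grow enough to rescue D/B.
5. NBMPR, which selectively blocks ENT1, leaves B about where it is without inhibitor and raises B + D. The ratio reaches a little over twentyfold. The gain is modest, so omitting the inhibitor works nearly as well.

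Is this sure to work? For these cells and conditions, you can rely on NBMPR giving a wider ratio than dipyridamole. The uridine penalty isn't established for other cells, transporters, doses or timings, so in an altered assay NBMPR is a candidate to check. Measure induced and uninduced cells together, with and without the intended inhibitor, and see whether it raises the uninduced signal proportionally more, beyond replicate scatter. If it does, it is narrowing your ratio. For the assay described here, choose NBMPR and proceed.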